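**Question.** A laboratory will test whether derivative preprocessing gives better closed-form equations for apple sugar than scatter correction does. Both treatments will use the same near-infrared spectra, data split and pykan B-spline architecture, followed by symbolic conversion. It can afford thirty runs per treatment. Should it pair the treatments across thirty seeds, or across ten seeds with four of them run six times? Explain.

**Model answer.** An easier test set cannot favour either treatment, since they share a split.

Pairing single runs invites us to treat each outcome as fixed by its treatment and starting state. Yet a calculation containing discrete choices can branch on differences far too small to notice, leaving variation that matching does not cancel.

Conversion contains such choices, since each spline is replaced by one function from a library and its constants are fitted. Probably because this enlarges floating-point discrepancies, the same seed can produce a fine equation or a worthless one while its network score holds to six decimals. Thirty pairs would estimate an average difference, but would hide this source of scatter. A few chance collapses could drag down one treatment's mean and be read as evidence that it destroys information about sugar.

The second design is preferable because it measures conversion's own variability. In every run, pass the full calibration set through the pruned network just before converting, then refit the constants for about 200 steps without the sparsity penalty. Failures can survive these measures, so the repeats remain necessary. Include the worst seed and the one to be published, use both shared and fresh processes, and verify that the networks agree.

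Save each equation and calculate its validation fidelity, meaning R² with the network's predictions as the target. Provisionally count values below 0.5 as failures. Compare treatments by median accuracy, range and failure count, keeping variation within seeds apart from variation between them.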